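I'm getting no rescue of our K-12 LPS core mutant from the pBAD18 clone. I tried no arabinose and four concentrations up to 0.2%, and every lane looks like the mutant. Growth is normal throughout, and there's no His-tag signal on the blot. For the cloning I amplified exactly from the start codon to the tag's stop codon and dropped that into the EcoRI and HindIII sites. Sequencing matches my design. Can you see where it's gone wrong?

Your clone almost certainly lacks a ribosome binding site. Unlike pBAD24, pBAD18 doesn't supply one, and an insert beginning at the start codon brings none, so the transcript is barely translated.

Reamplify with a forward primer adding a strong Shine-Dalgarno sequence about seven bases before the start codon, or include 20 to 30 bases of native upstream sequence. Alternatively, move the gene into pBAD24, with its start codon at the NcoI site, checking the frame.

Repeat the arabinose series alongside the parent and empty-vector mutant, inducing for several generations to dilute out old LPS. Trust the LPS gel over the blot, because rescue can need very little enzyme. Promoter leak alone may suffice in glucose-free medium, so rescue without arabinose counts as complementation. If you get protein without rescue at any dose, remove the tag, then check whether the mutation is polar on downstream genes.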